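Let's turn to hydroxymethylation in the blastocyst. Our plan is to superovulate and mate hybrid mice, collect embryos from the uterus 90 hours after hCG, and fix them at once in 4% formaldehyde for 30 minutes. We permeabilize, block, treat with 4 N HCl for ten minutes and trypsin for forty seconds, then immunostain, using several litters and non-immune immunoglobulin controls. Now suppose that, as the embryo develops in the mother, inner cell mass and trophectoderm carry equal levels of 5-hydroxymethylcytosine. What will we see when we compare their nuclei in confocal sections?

Let's sketch the embryo: a thin shell of trophectoderm, a cavity, and a small cluster of inner cells against one wall. We have given both lineages the same 5-hydroxymethylcytosine, so we need to ask whether anything between the mother and the microscope would make them look different.

We might first worry that the embryo's history changes the marks, as in vitro fertilization and culture can. But these embryos are fertilized and develop in the mother, and we fix them immediately, so there is no culture period in which the lineages could drift apart. Superovulation can affect methylation, but any such effect is already included in the equal levels we are supposing.

Next we have access to the epitope. Could the outer cells be unmasked and stained better than the inner ones? The living trophectoderm is a sealed epithelium, but we have fixed and permeabilized it, and the inner cell mass is only a few cells deep. Acid crosses that distance in seconds and has ten minutes to denature the DNA. The forty seconds of trypsin leaves less margin, but acid does the main work of exposing this mark, and ordinary antibody incubations are long enough for so small a specimen. A strong surface-to-centre gradient is therefore unlikely.

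Finally, we have the imaging. Deeper nuclei lose some signal, and flattened trophectoderm nuclei are sampled differently from rounder inner ones. Across an embryo roughly 100 micrometres wide, these effects should be modest, particularly if we compare sections through nuclear centres at similar depths.

We should therefore see nuclear staining of about the same intensity in inner cell mass and trophectoderm, with some scatter between nuclei and little signal in the non-immune controls. The images should reflect the equality that existed in the uterus.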